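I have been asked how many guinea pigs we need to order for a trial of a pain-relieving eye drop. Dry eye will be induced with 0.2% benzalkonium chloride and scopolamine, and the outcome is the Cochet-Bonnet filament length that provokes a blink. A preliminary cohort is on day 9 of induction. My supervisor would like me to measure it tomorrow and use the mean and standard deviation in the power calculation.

The calculation needs the variability of hypersensitive animals and their distance from normal. Tomorrow's readings will give me neither. Around day 10, these corneas are eroded, swollen, sometimes ulcerated and nearly numb, probably from acute injury. By day 21, on unchanged dosing, the swelling and ulcers have mostly cleared and sensitivity is above normal. I should therefore take my inputs from day 21 onward.

First I'll confirm that we have pre-induction readings and saline controls. We will keep giving 0.2% benzalkonium chloride in both eyes three times daily, with 0.5 mg subcutaneous scopolamine hydrobromide four times daily for our roughly 350 g animals. Some ulcers worsen, so I'll check today that veterinary monitoring and humane endpoints are in place.

On day 21, I'll count spontaneous blinks and measure eyelid opening before touching anything. Then I'll shorten the filament from 60 mm in 5 mm steps until two of three touches produce a blink. I expect roughly 50 mm, against 25–30 mm in controls.

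For a two-sided 5% test with 80% power, animals per group ≈ 16 × (SD/difference)². I'll average each animal's eyes, choose a worthwhile fraction of the gap from controls as the difference, and allow extra for losses and an uncertain SD.

The main trial must follow the same calendar. We will randomize only when edema and ulcers have largely resolved, staining and low tear production persist, and sensitivity exceeds that of controls. Other animals get a welfare review and a later test. Treatment runs on days 22–35 with both inducing agents continued. Vehicle animals tend to drift toward 60 mm, so comparisons must be concurrent, and a return toward normal counts only without corneal deterioration.

This timing rests on limited work in male albinos from one laboratory, so I'll confirm it in our cohort before ordering.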